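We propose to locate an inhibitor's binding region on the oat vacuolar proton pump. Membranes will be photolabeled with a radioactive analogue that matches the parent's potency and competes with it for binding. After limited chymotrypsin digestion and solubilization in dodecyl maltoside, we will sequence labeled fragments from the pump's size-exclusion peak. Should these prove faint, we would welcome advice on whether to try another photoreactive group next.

Most reviewers would ask whether the analogue still binds the right site, but its potency and competition answer that. My concern is that one portion of a cut-up specimen will represent the whole. When handling removes an atypical part, totals fall and the remainder gains undue weight. Retinas dissected for counting lose their sparsely populated edges, for example, so cell totals read low while density reads high.

Here the column could remove any piece released from the pump. If that piece bears the label, you could abandon a working probe or promote a minor site.

A digested membrane complex can migrate as though intact while shedding a large, strongly labeled fragment, probably through destabilization by detergent. The evidence is limited to a calcium channel on gradients, but checking costs less than new synthesis. Please make your first fallback a gel survey of the entire elution, comparing labeling with and without excess inhibitor. Sequence competable bands wherever they emerge, because late fractions may mix pump fragments with other labeled proteins. Before assigning a region, compare the peak with purified pump that has been labeled, digested and loaded without chromatography.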